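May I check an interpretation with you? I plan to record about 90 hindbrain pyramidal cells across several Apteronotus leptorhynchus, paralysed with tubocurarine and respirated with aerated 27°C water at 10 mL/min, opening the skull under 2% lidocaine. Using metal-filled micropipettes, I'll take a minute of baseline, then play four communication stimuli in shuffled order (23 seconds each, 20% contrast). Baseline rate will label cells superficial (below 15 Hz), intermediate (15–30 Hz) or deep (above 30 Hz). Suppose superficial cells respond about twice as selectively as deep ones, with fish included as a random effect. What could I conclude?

Let's start with what the labels mean. In the electrosensory lateral line lobe, pyramidal cell baseline rate is closely related to depth, with superficial cells firing slowly and deep cells quickly. We therefore have a reasonable proxy. This species also has a neurogenic electric organ, so its discharge continues under tubocurarine and we measure baseline with the normal carrier present.

Could drift scramble those labels? A minute gives us about 600 spikes at 10 Hz and 2,400 at 40 Hz, enough for good rate estimates. A shift of a few hertz could move a borderline cell into or out of the intermediate group, but swapping superficial and deep requires more than 15 Hz. That is unlikely for a well-isolated unit over a few minutes in a respirated fish. Occasional mislabelling would mostly shrink the difference, and shuffling prevents drift from consistently favouring one stimulus.

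Next we should ask whether low rates make cells look selective through counting noise. Over 23 seconds, those same cells give about 230 and 920 spikes, with rough Poisson errors of 7% and 3%. That could produce a twofold ratio if responses to the four stimuli differed by only a few percent, but it cannot explain substantial preferences. Stimuli at 20% contrast should drive these cells well, and we can check the noise floor by thinning the deep cells' spike trains.

So we can conclude that low-baseline, putatively superficial cells are about twice as selective as high-baseline, putatively deep cells among these four stimuli at this contrast, allowing for differences between fish. That fits superficial cells signalling particular features while deep cells respond more broadly. We should state that depth was inferred from firing rate, and leave the mechanism and behavioural role for other experiments.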